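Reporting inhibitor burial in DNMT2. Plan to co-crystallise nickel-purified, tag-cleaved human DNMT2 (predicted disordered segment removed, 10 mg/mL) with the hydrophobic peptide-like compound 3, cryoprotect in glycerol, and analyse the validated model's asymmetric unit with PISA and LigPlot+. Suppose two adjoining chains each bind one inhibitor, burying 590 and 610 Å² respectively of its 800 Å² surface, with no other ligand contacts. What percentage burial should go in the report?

Burial is the inhibitor's buried area divided by its total accessible surface. This gives 590/800 = 73.8% for one copy and 610/800 = 76.3% for the other, with a mean of 75%.

The two chains might adjoin only because of crystal packing. That would inflate the figure if an inhibitor were sandwiched between them, since the area covered by the neighbour would become exposed in a monomer. Here, however, each inhibitor is buried by its own chain and makes no other contacts. Separating the chains in the model would uncover none of its surface, so whether the pair exists in solution does not enter the calculation. The copies differ by only 2.5 percentage points, which is consistent with small variations in side-chain and ligand positions.

The straightforward figure holds. The report should state: "Compound 3 buries approximately 75% of its solvent-accessible surface on binding DNMT2 (590 and 610 Å² of 800 Å² in the two crystallographically independent copies)."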